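Spinning a vaccine sample removes its aluminium adjuvant, but the preservative thimerosal stays dissolved and reaches the antibody test plate. There it lowers the signal, possibly by damaging the test's proteins, which a preservative-free standard never reveals. Any passenger in a sample may likewise impair the step meant to detect it.

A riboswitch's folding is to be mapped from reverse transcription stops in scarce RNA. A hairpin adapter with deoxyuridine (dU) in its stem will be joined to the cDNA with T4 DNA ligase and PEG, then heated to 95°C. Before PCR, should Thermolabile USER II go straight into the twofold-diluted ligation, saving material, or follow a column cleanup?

The first route delivers the sample with all its earlier reagents, and these can weaken a later reaction. The heated ligation is the preserved vaccine, and free adapter in buffer is the misleading standard. Too few hairpins will open to amplify well, so infrequent stops will drop off the map. A reference containing preservative can correct the vaccine assay, but no reference restores molecules missing from a library.

Choose the column. Although USER II cuts about 97% of free adapter in ligation buffer, it opens only about 10% of product in the finished ligation, probably because of some unidentified leftover. Retain the stem dU, which cleaves better than a loop dU. Purify on silica that binds short single strands, then digest with 2 units in 20 µL of fresh CutSmart for 15 minutes at 37°C. Of 100 ligated molecules, about 91 should be recovered and 86% of those opened, giving 78 templates instead of 10.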